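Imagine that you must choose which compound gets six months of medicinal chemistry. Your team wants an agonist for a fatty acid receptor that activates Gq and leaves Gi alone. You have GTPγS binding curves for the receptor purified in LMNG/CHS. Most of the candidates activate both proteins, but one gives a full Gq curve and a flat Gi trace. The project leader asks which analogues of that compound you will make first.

Your whole program would rest on that flat trace, so test it before ordering anything. A receptor in detergent, even with CHS, can lose one partner with one ligand while its other responses look healthy. We do not know how often this happens.

Transfer the receptor into lipid bicelles and repeat both curves, including ligand-free wells and a candidate that activates both proteins. Should Gi activation reappear, your reason for preferring this compound has gone. Should it remain missing in lipid and in cells, you have selectivity worth building on, and you can start choosing analogues.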